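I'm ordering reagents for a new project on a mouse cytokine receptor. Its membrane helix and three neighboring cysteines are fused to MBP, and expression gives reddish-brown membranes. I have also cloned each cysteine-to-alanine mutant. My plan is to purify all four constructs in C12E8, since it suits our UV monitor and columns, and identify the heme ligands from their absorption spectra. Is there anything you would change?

I would start with Triton X-100 and compare a second detergent on the wild type before purifying any mutants. A detergent can strip a cysteine from the iron and still deliver colored protein. Mutating that cysteine may then appear to do nothing. You don't yet know how C12E8 treats this site.

Use freshly prepared Triton at 1% for solubilization and 0.1% for the amylose column and elution. Process an equal share of the same membranes in C12E8. You will need a detergent-compatible protein assay because Triton absorbs at 280 nm, but the heme bands remain visible.

Overlay the buffer-corrected spectra. Two thiolates typically give maxima around 370 and 450 nm, whereas one thiolate or free hemin gives a single maximum around 370–385 nm. Should only one detergent retain the six-coordinate pattern, run all four constructs in it and look for altered shapes. Publish both wild-type spectra, supported by gel filtration and electron paramagnetic resonance.

This precaution rests on little evidence, and C12E8 may prove fine. Your assignment will apply to the purified fragment.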